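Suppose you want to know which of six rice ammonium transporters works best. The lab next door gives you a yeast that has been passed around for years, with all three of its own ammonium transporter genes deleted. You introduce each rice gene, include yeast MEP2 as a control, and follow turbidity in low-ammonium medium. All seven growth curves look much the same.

Are the transporters equally good? You can't tell yet. Cars behind a tractor all travel at one speed, and an unrelated defect in this yeast would hold back your control as well.

So grow the wild-type parent in that medium too, with an empty-vector knockout as your baseline. Take the exponential slopes of ln(OD) against time, and divide the MEP2 rescue's slope by the parent's. A plasmid may cost some speed. But if most of the speed is missing, remake the deletions cleanly in a healthy parent, check the rescue again, and only then rank all six.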